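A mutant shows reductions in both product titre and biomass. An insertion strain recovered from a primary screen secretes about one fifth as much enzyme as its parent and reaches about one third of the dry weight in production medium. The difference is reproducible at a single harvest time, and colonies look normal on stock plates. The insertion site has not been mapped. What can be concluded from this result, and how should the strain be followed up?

The strain has a reproducible growth defect in production medium, but a specific defect in enzyme production has not been shown. One fifth of the titre from one third of the biomass is about 60% of the parent's yield per unit dry weight, so reduced growth accounts for most of the loss. The remainder could simply reflect harvesting the strains at different growth phases. Normal colonies on stock plates suggest a defect that depends on the medium or on submerged culture, although colony size is a poor measure of biomass.

The likeliest explanation is a metabolic or general fitness defect. Alternatively, if the enzyme is needed to digest the medium's carbon or nitrogen source, poor secretion could itself cause the poor growth. I would follow up in this order.

1. Purify the strain through a single spore or colony on rich medium, check marker stability and freeze a stock.
2. Run a time course against the parent, with matched inocula, three independent cultures and five or six harvests extending beyond the usual one. Measure dry weight, activity, residual substrate and pH, and note morphology. Plot titre against biomass, since strains falling on the same curve probably differ only in growth.
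3. Using washed inocula, compare growth on a substrate that does not require the enzyme, and separately with yeast extract. Rescue by the former points to substrate use or enzyme production, and by the latter to a nutritional requirement, which you can narrow down with amino acids, vitamins and nucleobases. Test this even if the strain was selected on minimal medium after Agrobacterium co-cultivation, since auxotrophs can survive that step, possibly fed by background hyphae and bacteria.
4. Transfer equal amounts of washed, pregrown biomass into inducing medium and measure production over a short period. This is the most direct way to separate production from growth.
5. If a deficit remains, measure the transcript, intracellular enzyme and total secreted protein to distinguish expression from secretion.
6. Map the insertion and check copy number, ideally by genome sequencing. Establish causation by complementation or an independent knockout, because transformation can introduce unlinked mutations.

If production is normal at matched biomass and growth phase, record it as a growth mutant and give it low priority.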